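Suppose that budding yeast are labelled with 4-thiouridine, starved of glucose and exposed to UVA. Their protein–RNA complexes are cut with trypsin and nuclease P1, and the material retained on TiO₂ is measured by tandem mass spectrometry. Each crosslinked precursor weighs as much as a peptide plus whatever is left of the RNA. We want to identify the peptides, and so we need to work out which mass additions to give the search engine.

Enter +385.9916 Da, a single nucleotide bearing two phosphates, even though the enzyme's chemistry alone would not predict it.

To reach that number, follow the sample. P1 leaves 4-thio-UMP, of mass 340.0130 Da, and crosslinking costs one H₂S:

340.0130 − 33.9877 = 306.0253 Da.

This mass belongs in the search too, but stopping here assumes that nothing else happens. If a crosslinked dinucleotide survives digestion and later loses its other nucleoside, the bridging phosphate stays behind as an extra HPO₃:

306.0253 + 79.9663 = 385.9916 Da.

That route is unproven, but the product can outnumber every other adduct, and neither a monophosphate nor an intact dinucleotide entry accounts for it.

The sum does not say where the HPO₃ sits, since a phosphorylated peptide gives the same total. Lambda phosphatase separates the two cases because it removes protein phosphates and largely spares nucleotides. The diphosphate's persistence after treatment therefore points to the nucleotide. Check this on a parallel sample, confirm individual sites from fragment ions, and count how often each adduct occurs in your own spectra.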